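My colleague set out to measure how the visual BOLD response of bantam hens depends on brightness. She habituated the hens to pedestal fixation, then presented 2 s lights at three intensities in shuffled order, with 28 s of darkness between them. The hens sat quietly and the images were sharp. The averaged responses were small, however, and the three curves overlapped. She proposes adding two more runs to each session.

I would address wakefulness before lengthening the session. A motionless hen may be asleep, and a light behind closed lids no longer has its intended brightness. Habituated pigeons doze under these conditions. Whether hens do too needs checking with an eye camera, but extra runs could simply add more sleep, and excluding it could leave few trials per intensity.

Agree on an overnight water restriction with the veterinarian and ethics committee, with free access after scanning. Mount a small cup at the beak tip, fill it for 1 s during each light, and pump it empty. Begin with the pigeon volume of about 0.2 ml, identical at every intensity and independent of behavior.

Her sharp images should survive this, because rigid fixation holds the skull while the lower jaw moves. She should confirm that in a pilot. She should also record drinking with a jaw sensor and take her curves from the entopallium, since rewarded cues activate much else. Any claim about purely visual amplitude will need light-only and water-only probes with eye monitoring.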